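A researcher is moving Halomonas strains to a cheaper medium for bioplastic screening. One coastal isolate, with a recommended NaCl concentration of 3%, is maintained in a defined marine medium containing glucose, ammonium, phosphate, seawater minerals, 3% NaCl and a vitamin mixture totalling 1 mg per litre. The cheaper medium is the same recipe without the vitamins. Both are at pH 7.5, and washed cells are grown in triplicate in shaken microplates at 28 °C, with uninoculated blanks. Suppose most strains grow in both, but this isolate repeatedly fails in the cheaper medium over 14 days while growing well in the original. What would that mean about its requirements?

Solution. The two media differ only in the vitamin mixture, so the task is to establish what that mixture supplies and whether anything else could explain the failure. Growth in the original medium shows that the isolate tolerates washing, the temperature, the pH and the microplate format. Growth of most other strains in the cheaper medium shows that it has no general preparation fault.

First consider whether the vitamins serve as food for an isolate unable to use glucose or ammonium. One milligram per litre could yield only about a milligram of biomass per litre as a carbon source, and not much more as a nitrogen source. That is far short of good growth, so the main nutrients must be supplying the biomass.

Next consider salt stress, since Halomonas can import organic compounds as compatible solutes, and a supplement might rescue growth by that route. Here the isolate is at its recommended 3% NaCl in both media. Osmolytes must also accumulate to high internal concentrations, and this trace supply could not provide that for a dense culture. Improved metal availability is similarly unpersuasive, because the minerals and pH are unchanged and ordinary vitamins are poor chelators at such dilution.

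Finally, the cells might simply adapt slowly to making their own cofactors. Fourteen days is ample for a genus that usually grows within a few days, however, and the failure is repeatable. Carryover would tend to conceal a requirement by permitting some growth, so it cannot account for this result. What remains is a substance needed in catalytic amounts that the isolate cannot make sufficiently, which is an ordinary trait among coastal bacteria living beside vitamin producers.

The result would mean, with high confidence, that this isolate requires one or more of the supplied vitamins under these conditions, although it does not identify which. The researcher should keep the mixture for this isolate and move the strains that grow without it to the cheaper medium.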